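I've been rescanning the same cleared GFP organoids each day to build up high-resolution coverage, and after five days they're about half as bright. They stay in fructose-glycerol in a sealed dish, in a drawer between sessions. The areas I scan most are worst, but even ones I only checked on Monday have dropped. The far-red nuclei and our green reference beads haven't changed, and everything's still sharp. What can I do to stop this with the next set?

You probably have two losses: photobleaching where you scan most, and slower fading in the medium, which would explain Monday's areas. Cleared GFP can fade at room temperature even in the dark. Fructose-glycerol is also usually unbuffered and can turn acidic, especially if heated or old, which dims GFP.

For the next set:

1. Make the medium fresh, dissolve it without heating, and include 10 to 20 mM Tris at pH 8 to 8.5. Check the pH on an aliquot diluted in water, and discard yellowed stock.
2. Try 1 g EDTP (Quadrol, not EDTA) per 99 g of medium, from clearing through imaging. It can brighten GFP and slow both losses, but needs a pilot in fructose-glycerol. It is alkaline, so recheck pH as well as refractive index.
3. Clear in small batches just before imaging. Keep the remaining fixed organoids in PBS at 4°C in the dark.
4. Take one low-power overview, then image each region once, finishing each organoid within a day. Use about 10% overlap and minimal averaging, since every plane also exposes tissue above and below it.
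5. Refrigerate dishes between sessions, and let them reach room temperature before imaging to avoid drift.

To separate the causes, prepare dishes with old medium, fresh buffered medium, and fresh medium with EDTP at the same pH, and image them only on days one and five. Fading only in the old medium implicates the solution. If none fades, light from neighbouring scans was probably reaching Monday's areas. Keep EDTP if that dish holds up best. If all fade, or repeated scans still cost too much signal, stain with an anti-GFP antibody or nanobody carrying a stable dye before clearing.

Try moving a current sample into fresh buffered medium overnight, too. Acid quenching is often partly reversible, although bleached GFP will not recover.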